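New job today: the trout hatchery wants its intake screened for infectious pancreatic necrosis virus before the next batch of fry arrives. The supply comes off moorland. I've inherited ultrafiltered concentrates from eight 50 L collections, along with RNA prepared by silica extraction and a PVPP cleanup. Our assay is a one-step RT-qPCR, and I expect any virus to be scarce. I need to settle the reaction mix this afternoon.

Most people would reach for BSA, and so would I, but it may hardly touch the humic inhibition left in these extracts. Scarce RNA could go undetected. My mix will therefore contain 25 ng/µL T4 gene 32 protein as well as 400 ng/µL non-acetylated BSA. This single-strand binding protein seems to help the reverse transcription step, potentially raising signal tens of times or more. That rests on little data, and not every lab sees it. Before screening, I'll compare BSA alone against both proteins, using target RNA spiked into hatchery extract and pure water.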